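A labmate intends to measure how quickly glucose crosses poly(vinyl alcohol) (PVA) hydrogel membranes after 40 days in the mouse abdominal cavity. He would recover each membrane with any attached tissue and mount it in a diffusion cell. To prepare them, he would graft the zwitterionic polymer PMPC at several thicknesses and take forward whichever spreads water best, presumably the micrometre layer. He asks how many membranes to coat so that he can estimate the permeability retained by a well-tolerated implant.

The coating needs to change before he counts membranes. His selection rule favours micrometre-thick PMPC, which wets perfectly but, on PVA in the mouse abdomen, draws a scar capsule several times thicker than uncoated gel does. His diffusion cell would be measuring membrane plus heavy scar, and extra replicates would not correct that.

A nanometre layer on the same material prevents encapsulation at 40 days, despite wetting much like bare PVA. He should make it by including free initiator in the grafting solution, at 50 mM 2-hydroxyethyl 2-bromoisobutyrate to 500 mM monomer. This gives chains of nominally ten units. Since a droplet will not reveal them, he should verify the graft by surface phosphorus.

Whether less scar translates into better glucose passage through his membranes remains for him to measure. He should begin with a 40-day pilot of short-chain, bare and initiator-only membranes, recording capsule frequency, capsule thickness and permeability. If the coating beats bare gel on scarring, he should use the pilot's scatter in permeability to size the main batch.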